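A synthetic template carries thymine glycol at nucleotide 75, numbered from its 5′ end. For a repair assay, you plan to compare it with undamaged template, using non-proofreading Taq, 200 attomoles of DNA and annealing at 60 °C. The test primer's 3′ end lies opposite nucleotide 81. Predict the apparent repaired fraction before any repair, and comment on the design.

The design equates reaching the far side of a lesion with the lesion's absence. That inference fails for any block that an enzyme sometimes overcomes, and the error is always towards too little damage.

Here Taq starts six nucleotides from the glycol and crosses it often enough to delay amplification by only about four cycles. Since 2^(−4) is one sixteenth, wholly unrepaired DNA appears about 6% repaired, obscuring slight real repair.

A better primer ends opposite nucleotide 74, with an A opposite 75. Empirically, this overlap does not bypass the block, and can increase the delay to five or six cycles. A mismatch-like terminus is the suggested cause. Taq must be retained, because proofreading enzymes give about one cycle. As sequence context may matter, test ends opposite 76 through 73 on both pure templates, expecting 74, one nucleotide past the lesion, to discriminate best.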